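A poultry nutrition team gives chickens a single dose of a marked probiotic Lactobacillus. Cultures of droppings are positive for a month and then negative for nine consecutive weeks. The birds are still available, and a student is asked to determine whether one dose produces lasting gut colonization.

1. Negative droppings are usually scored as clearance, so why can that mislead?

Droppings measure shedding. Gut populations can outlast months of negative cultures, sometimes well above the fecal detection limit.

2. What should the student measure?

At a common endpoint, collect final droppings and necropsy all birds. Weigh, homogenize, dilute and selectively plate proximal small intestinal, ileal, cecal and colonic contents separately, reporting CFU/g for each.

3. What would demonstrate continued carriage?

Confirmed probiotic colonies in any segment would. The limited evidence comes from mice, so carriage in chickens must be tested.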